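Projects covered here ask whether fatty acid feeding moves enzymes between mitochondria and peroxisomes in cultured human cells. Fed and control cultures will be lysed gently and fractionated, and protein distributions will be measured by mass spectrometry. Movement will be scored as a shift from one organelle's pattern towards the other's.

1. Trial finely stepped pelleting, since detecting movement needs well-separated patterns. In one human line it outperforms 8–18% iodixanol for this pair, though the gradient distinguishes them and resolves more overall.

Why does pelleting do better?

Mitochondria pellet earlier. Their size might explain the advantage, or the gradient may be too light.

2. Check both organelles against endoplasmic reticulum, lysosomal and endosomal markers, because labs' findings conflict: mouse liver separates well with pelleting plus denser iodixanol.
3. Score movement if the markers separate reproducibly. Otherwise, trial that denser combination.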